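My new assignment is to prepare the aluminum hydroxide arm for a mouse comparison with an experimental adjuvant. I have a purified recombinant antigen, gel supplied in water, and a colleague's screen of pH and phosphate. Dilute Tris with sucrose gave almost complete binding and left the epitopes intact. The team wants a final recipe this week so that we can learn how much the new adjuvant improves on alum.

It is tempting to copy the best-binding condition, but that screen never varied salt independently. Aluminum hydroxide in a low-salt buffer can immunize much less well than it does with near-physiological NaCl, even at the same pH and similar adsorption. I could end up crediting the new adjuvant for a weakness I built into the control.

The penalty might be around tenfold in the antigen needed for protection. That figure is rough, and support is limited to one antigen in one mouse strain, with salt not perfectly isolated from other buffer changes. Charge screening and particle aggregation might explain it, but that is unproven.

I will start by calculating the final ionic strength, I = ½Σcz², from each ion's concentration and charge. At pH 8, 10 mM Tris gives only about 5 mM, and sucrose adds nothing.

My lead recipe will therefore be 5 mM Tris, 2% sucrose and 140 mM NaCl at pH 8, as injected. If the gel makes up half the volume, the other half needs twice those concentrations, including 280 mM NaCl. PBS is my alternative, though its phosphate competes for the gel surface.

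Next I will remeasure adsorption and conformational epitopes in each finished mixture, watching for desorption or precipitation in salt. Binding of 70–80% would not disqualify a candidate, whereas under about a fifth would worry me. I will fix mixing and holding times and track settling for consistency, without targeting a particle size.

The mice will decide among the candidates. I will use one aluminum dose and three antigen doses covering a hundredfold range, with the low-salt recipe included to check the effect for our protein. I will choose on antibody responses across doses, backed by a functional assay if possible. Should we have room for just one alum arm, it gets Tris with NaCl.

Last, I will verify that alum beats antigen alone and compare the adjuvants after every immunization, because boosting can change the verdict.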